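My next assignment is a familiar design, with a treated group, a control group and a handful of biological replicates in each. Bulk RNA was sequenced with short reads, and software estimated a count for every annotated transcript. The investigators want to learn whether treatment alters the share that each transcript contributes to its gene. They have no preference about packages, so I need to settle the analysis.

Such counts arise by apportioning reads among overlapping isoforms, which adds variance. Gibbs or bootstrap resampling measures this overdispersion, and I'll use each transcript's count divided by its overdispersion. Those quotients suit edgeR, limma and DEXSeq, do little for DRIMSeq, and harm rankings from satuRn, which needs undivided estimates. Having so few replicates, I'll choose current edgeR's glmQLFit and diffSplice, which should hold the false discovery rate while finding much that satuRn misses. Not every lab sees the same, so I'll verify that the fit's prior degrees of freedom rise after division.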